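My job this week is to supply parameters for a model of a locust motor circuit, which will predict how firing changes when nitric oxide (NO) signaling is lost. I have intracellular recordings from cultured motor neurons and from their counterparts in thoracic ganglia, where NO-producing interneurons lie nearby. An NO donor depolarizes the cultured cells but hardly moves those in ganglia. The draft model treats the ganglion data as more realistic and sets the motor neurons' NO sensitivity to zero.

Before fitting anything, I need to suppress NO production in ganglia and see whether the same donor dose works again. Neighboring cells may already supply a saturating amount, even without synapsing on these neurons. In that case NO is exerting its full effect at rest, and the draft would wrongly predict that losing it has no direct consequence.

I will start with 1 mM L-NAME plus 100 µM 7-nitroindazole for one to two hours, alongside time-matched vehicle ganglia. That recipe rests on thin evidence from snails, so I will vary the incubation until any recovered response stops growing.

The donor releases NO without the enzyme. I will give an identical dose to cultures and both ganglion groups, reading the potential between spikes just before application and 30 seconds and 3 minutes afterward. Each response is the later value minus the initial one. The key contrast is inhibited against vehicle ganglia, where a return toward the culture response would support saturation.

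Inhibited cells should also rest at a more negative potential, and a scavenger should shift untreated cells the same way. I will avoid using cadmium or low calcium as a shortcut, since either can disturb NO synthesis and the calcium-activated potassium channels NO may act through.

If these checks agree, I will model an NO effect that is nearly maximal at rest and estimate its size from the recovered response. Losing NO will then mean removing that depolarization, which I can check against the measured baseline shift. I must label saturation as inferred, because I have not measured NO.

If the response stays flat, I will look into incomplete inhibition, poor drug access, opposing synaptic input and properties acquired in culture. Extra synaptic events alone would not establish cancellation, since excitation and inhibition can rise together. Until then, the sensitivity parameter stays open.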